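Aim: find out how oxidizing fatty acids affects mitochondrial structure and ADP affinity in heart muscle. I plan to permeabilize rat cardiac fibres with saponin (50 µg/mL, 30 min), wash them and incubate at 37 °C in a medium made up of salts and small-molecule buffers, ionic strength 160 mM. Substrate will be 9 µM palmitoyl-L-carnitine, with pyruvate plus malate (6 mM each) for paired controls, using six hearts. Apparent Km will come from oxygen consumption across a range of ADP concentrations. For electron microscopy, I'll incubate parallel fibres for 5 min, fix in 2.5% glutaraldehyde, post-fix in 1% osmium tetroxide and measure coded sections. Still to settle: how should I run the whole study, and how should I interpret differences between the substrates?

Permeabilization washes out cytosolic proteins, and matching ionic strength does not replace their oncotic pressure. Small solutes cross the outer mitochondrial membrane, whereas macromolecules normally stay outside and restrain expansion. Does pairing cancel this? Only if both substrates respond equally. Fatty acid oxidation can promote matrix swelling, which could go much further without that restraint, altering outer membrane permeability to ADP and lowering apparent Km. Both readouts could therefore change together, reproducibly, yet exaggerate what happens in cells.

I should split fibres from each heart four ways, testing both substrates with and without roughly 5% dextran (70 kDa). Palmitoylcarnitine also needs malate to sustain oxidation. I'll match media and timing for respiration and microscopy, include dextran during initial fixation, check outer membrane integrity with cytochrome c, and test the substrate-by-dextran interaction with heart as the replicate.

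Differences that persist in dextran will support a physiological substrate effect. Those that shrink or vanish depend on low oncotic pressure, so the original medium alone cannot establish what happens in intact muscle.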